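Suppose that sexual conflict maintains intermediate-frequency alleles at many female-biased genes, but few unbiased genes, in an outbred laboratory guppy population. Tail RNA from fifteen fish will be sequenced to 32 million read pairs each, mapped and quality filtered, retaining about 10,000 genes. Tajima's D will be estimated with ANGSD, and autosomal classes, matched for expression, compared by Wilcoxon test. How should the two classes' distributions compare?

Tajima's D compares average pairwise diversity with the diversity expected from the number of segregating sites. Alleles held at intermediate frequency contribute heavily to pairwise differences, so they push D upwards. Fifteen diploid fish supply up to thirty copies of each autosomal gene, and ANGSD uses genotype likelihoods to allow for uncertainty in the reads.

Is that sample too small to reveal the effect? For an individual gene it often would be, because D scatters with a standard deviation of roughly one. The test, however, compares whole classes. If there are a few hundred female-biased genes and thousands of unbiased ones, the standard error of the mean difference is roughly 0.05 to 0.1, so a shift of a few tenths should be detectable. Noise would conceal it only if very few genes were affected or the effect were tiny, whereas here many are held at intermediate frequencies. Both classes also come from the same fish and are matched for expression, so they share their demographic history and have similar overall read depth.

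The female-biased distribution should therefore be shifted towards higher Tajima's D, with a higher median and more genes in the upper tail, and the Wilcoxon test should detect the difference. The distributions will still overlap broadly. The unbiased class need not centre on zero, since the colony's history moves the baseline, and the signature of balancing selection is the excess above that baseline.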